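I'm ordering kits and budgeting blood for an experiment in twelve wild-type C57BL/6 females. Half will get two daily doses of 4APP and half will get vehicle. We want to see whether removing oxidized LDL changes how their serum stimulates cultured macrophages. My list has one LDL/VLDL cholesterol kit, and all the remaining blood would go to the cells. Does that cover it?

Reserve an equal volume of antioxidant-protected plasma from each mouse for an oxidized LDL assay. Order one that captures apoB and detects oxidized phospholipids with E06, and budget enough for its replicates plus a dilution series. Run both groups at one shared dilution in the linear range, because overloaded capture gives only oxidation per particle. Report the result per volume of plasma.

You need this because 4APP lowers LDL/VLDL cholesterol by about half in these mice, while LDL purified from them is almost twice as oxidized for its protein content. Taken together, those changes point to a roughly steady total.

Why would it be more oxidized? The cause isn't settled. The mouse may go on oxidizing a smaller pool, or dilute LDL may oxidize more during purification and mask a real decrease. Your order is the same either way, since cholesterol cannot tell you which total you have.

Try the plasma signal first for judging depletion, and read a fall clearly smaller than cholesterol's as showing that cholesterol overstates it. Buy both assays, and allot that plasma before committing blood to the macrophages.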